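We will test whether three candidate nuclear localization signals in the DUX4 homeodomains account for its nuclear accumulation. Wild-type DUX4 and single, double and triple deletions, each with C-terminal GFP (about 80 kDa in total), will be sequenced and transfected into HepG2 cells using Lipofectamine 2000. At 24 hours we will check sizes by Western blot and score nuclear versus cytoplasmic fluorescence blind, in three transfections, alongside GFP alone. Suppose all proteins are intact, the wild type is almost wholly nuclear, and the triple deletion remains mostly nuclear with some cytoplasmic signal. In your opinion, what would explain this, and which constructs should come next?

Nuclear pores let GFP alone, at 27 kDa, equilibrate between compartments, whereas an intact 80 kDa fusion crosses slowly without help. Strong nuclear accumulation at that size therefore points to active import. For the tag to mislead you, it would have to block import or supply it. The wild-type fusion is almost wholly nuclear, GFP has no import signal of its own, and every construct carries the same tag, so it does not explain this pattern.

The likeliest explanation is that the deleted signals contribute, hence the cytoplasmic fluorescence, but another part of DUX4 also supports nuclear accumulation. It could bind an import receptor directly or travel with a nuclear partner.

Next, make a series of C-terminal truncations and separate homeodomain deletions in the triple-deletion background, looking for loss of the remaining nuclear enrichment. Keep these large with tandem GFP so that shortening does not permit free diffusion. Then fuse the implicated region to a cytoplasmic reporter such as β-glucuronidase-GFP to test whether it is sufficient for import.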